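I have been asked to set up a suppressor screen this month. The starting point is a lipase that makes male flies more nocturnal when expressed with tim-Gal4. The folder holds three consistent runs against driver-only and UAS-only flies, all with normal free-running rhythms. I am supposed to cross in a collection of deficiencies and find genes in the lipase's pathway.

First I must cross tim-Gal4 to UAS-lacZ and UAS-luciferase in a matched background, and record them alongside the lipase flies and all parental controls. Even unrelated proteins can shift day/night activity with this driver while sparing period and rhythm strength. Neither existing control makes a driven protein, so all three runs could reflect expression burden.

I will compare each fly's (day − night)/(day + night) activity across genotypes with ANOVA and Tukey's test. The screen proceeds only if the lipase differs from both unrelated proteins and its parents. Otherwise I could spend months mapping suppressors of an artifact.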